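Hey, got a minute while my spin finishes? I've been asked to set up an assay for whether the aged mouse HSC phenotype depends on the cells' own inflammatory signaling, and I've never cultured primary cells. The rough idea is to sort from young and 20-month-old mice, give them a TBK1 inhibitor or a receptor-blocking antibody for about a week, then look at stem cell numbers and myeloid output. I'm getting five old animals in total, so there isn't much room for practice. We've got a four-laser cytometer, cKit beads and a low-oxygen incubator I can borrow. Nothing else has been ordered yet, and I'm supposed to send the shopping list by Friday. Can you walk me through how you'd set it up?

I'd run a seven-day culture of sorted HSCs, splitting each mouse across all treatments. Practice on young mice first, then process the old ones over two or three days, each alongside a sex-matched young control. Book a sorter now if your cytometer only analyzes.

Crush the leg bones, hips and spine, enrich with your beads, and sort live lineage-negative Sca-1+cKit+CD150+CD48− cells. Expect a few thousand per mouse, usually more from old ones. Keep animals separate, and check for tumors or enlarged spleens. Plate 100 to 200 cells per fibronectin-coated well in triplicate at 5% oxygen, using Ham's F-12 with 0.1% PVA, ITS-X, HEPES, pen/strep/glutamine, 10 ng/mL SCF and 100 ng/mL TPO. Fill the outer wells with PBS.

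Don't substitute an albumin medium such as StemSpan SFEM. Cells differentiate quickly in it and release inflammatory cytokines that may stand in for the signaling you block, so a real dependence could be missed even at higher doses. That masking isn't established for TBK1 or aged cells, so report your result as specific to PVA, and compare the two media if you have cells to spare.

Compare DMSO, the TBK1 inhibitor GSK8612, anti-IFNAR1 (MAR1-5A3, 10 µg/mL) and its isotype, refreshing with gentle half changes every two to three days. Titrate the inhibitor from about 0.3 to 5 µM on young progenitors in PVA medium, choosing the lowest nontoxic dose that blocks DMXAA-induced Ifnb1. Check that the antibody blocks IFN-β-induced Isg15. If your hypothesis is really about IL-1, use anakinra instead.

On day 7, count EPCR+CD150+cKit+ lineage-negative cells with counting beads, avoiding reliance on Sca-1 because interferon induces it. Plate equal fractions of each well in drug-free methylcellulose for myeloid colonies, and stain for CD11b and Gr-1. You're looking for treatment to shift old cells toward young values more than it shifts the young ones, with mice as your replicates. A negative result only rules out quick reversal in this medium, and true lineage bias needs transplantation.

For Friday, order the young mice, medium components, fibronectin plates, treatments, isotype, DMXAA, IFN-β, qPCR reagents, complete mouse methylcellulose, viability dye, and counting and compensation beads. Add a lineage cocktail and antibodies to cKit, Sca-1, CD150, CD48, EPCR, CD11b and Gr-1, checked against your filters. Freeze spare old marrow and save fresh HSCs for RNA, since culture may erase the inflammatory signature.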